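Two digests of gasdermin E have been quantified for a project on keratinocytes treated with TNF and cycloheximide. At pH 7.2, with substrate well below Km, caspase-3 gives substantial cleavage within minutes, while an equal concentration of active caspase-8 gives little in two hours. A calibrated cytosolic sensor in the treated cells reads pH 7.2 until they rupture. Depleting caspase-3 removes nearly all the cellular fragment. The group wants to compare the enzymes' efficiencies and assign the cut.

Each band records how much substrate has been consumed. Well below Km, intact substrate S disappears according to dS/dt = −(kcat/Km) × E × S, where E is the active enzyme concentration. If E stays constant, the fraction cleaved by time t is f = 1 − exp[−(kcat/Km) × E × t]. Rearranging gives kcat/Km = −ln(1 − f)/(E × t).

This constant belongs to the pH at which it was measured, so it can mislead when cells become more acidic than the buffer. On limited evidence, caspase-8 cuts gasdermin E markedly better at pH 6.5, at the Asp270 site it shares with caspase-3, and appears to bypass caspase-3 in acidified cells. Here both cytosol and buffer are at 7.2, so that discrepancy does not arise and no pH series is needed.

Apply the formula to the existing digests, choosing time points with measurable but incomplete cleavage, and take the ratio. Report caspase-8 as much less efficient at pH 7.2. Together with the depletion result, this supports assigning the cut to caspase-3.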